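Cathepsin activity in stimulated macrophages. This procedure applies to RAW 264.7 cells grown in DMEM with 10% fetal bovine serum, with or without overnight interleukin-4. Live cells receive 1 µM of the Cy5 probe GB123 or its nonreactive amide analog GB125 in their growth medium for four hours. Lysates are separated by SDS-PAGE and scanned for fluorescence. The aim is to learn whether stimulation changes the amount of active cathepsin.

1. Expect a strong band near 66 kDa with both probes. They label serum albumin without the warhead, and the signal survives SDS-PAGE, so it does not imply contamination.
2. Pretreat parallel wells for one hour with 50 µM JPM-OEt. Cathepsin signal should fall while albumin persists.
3. Quantify only inhibitor-sensitive bands absent with GB125, at roughly 24–35 kDa, because whole-lane totals include albumin.
4. If albumin interferes, consider quenched GB119, which labels it weakly but may miss cathepsin B.
5. Confirm the amide pattern in each new system, because the evidence covers one probe family.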